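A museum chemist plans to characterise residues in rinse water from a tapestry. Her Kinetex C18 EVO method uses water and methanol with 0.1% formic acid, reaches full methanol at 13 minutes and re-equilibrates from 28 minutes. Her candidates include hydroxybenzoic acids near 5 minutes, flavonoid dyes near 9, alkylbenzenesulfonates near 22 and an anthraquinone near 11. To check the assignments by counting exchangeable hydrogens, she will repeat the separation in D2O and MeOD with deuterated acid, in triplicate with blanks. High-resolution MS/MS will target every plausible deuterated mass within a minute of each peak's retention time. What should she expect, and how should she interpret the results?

Each exchangeable hydrogen retained in an ion should add 1.0063 Da. In negative mode one is lost on ionisation, so a monohydroxybenzoic acid should gain one unit, a dihydroxyanthraquinone one and luteolin three. Alkylbenzenesulfonate anions have none left and should keep their original masses. Back-exchange in the source can lower counts, and slow exchange at activated flavonoid ring carbons can raise them, but targeting every plausible mass should reveal both as isotopologue patterns.

The one-minute window is less secure. It suits compounds eluted by a rising gradient, where increasing solvent strength compresses small isotope effects into small time shifts. That should cover the peaks at 5, 9 and 11 minutes. The sulfonates, however, emerge about nine minutes after the programme reaches full methanol, when hydrophobic retention alone should already have released them. This suggests ionic retention, plausibly on positive sites that the EVO surface carries in acid, with only weak formic acid to displace them.

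Deuterated solvent and acid alter both surface ionisation and the supply of competing formate. During an isocratic hold, nothing compresses the resulting change, and a shift of just five per cent would exceed the window. Its direction and size are uncertain, but the sulfonates could be missed in all three replicates, or even be carried into re-equilibration. Their apparent disappearance might then be mistaken for a failed assignment, and blanks would not explain it.

She should keep the planned windows for the three earlier classes, but monitor the unchanged sulfonate masses throughout the run, extending the methanol hold in the first deuterated injection until they emerge. A displaced homologue series with unchanged accurate masses and the characteristic fragment near m/z 183 would support linear alkylbenzenesulfonates. An empty window at 22 minutes would be no evidence against them.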